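Whenever tidying a sample removes some constituents more readily than others, what's left misrepresents it. Take worms homogenized without detergent. A gentle clearing spin drags down membrane proteins, sometimes more in one strain than another, and your blot reports depletion where a protein has merely changed location.

Or take a retina being flattened for microscopy. You lose some of the thinly populated rim in dissection, so the crowded center is overrepresented. You count fewer cells overall, yet the tissue appears more densely packed.

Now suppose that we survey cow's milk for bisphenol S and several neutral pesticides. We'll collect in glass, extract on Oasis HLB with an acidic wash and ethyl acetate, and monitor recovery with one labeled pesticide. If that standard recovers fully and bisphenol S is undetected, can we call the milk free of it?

Again we're judging the whole from a selected portion. Our standard, like the retina's center, speaks only for what survives. The cartridge could be our discarded pellet, and we might clear contaminated milk.

With urine, this procedure loses some phenolic or acidic compounds almost entirely, for reasons still unproven. Bisphenol S does much better on Bond Elut Plexa, though a polar neutral can do much worse. For milk, that's a suspicion to test. Spike labeled bisphenol S and your pesticides before and after extraction, in triplicate, on both sorbents. Establish each recovery and matrix effect before you choose spike levels or interpret an absent peak.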